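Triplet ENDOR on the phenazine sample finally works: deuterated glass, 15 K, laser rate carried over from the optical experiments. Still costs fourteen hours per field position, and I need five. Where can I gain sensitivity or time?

The inherited laser rate is the first thing I'd test. At 15 K the triplet sublevels can empty at very different rates, so the optical setting may be far from the EPR optimum. Too slow wastes time, while too fast leaves molecules in long-lived sublevels and reduces the polarisation.

Measure the settled echo at several rates, say 1, 2, 5, 10 and 20 Hz, with equal shot counts and pulse energy. Maximise amplitude times the square root of the rate. Divide down the Q-switch or pick pulses so that the beam stays the same. If the echo falls at higher rates, lower the energy to see whether heating contributes.

Then work through these:

- Cut the RF points. Take one coarse survey, then cover only the hyperfine-shifted lines, with four or five points per linewidth and some baseline. The strong line at the nuclear Larmor frequency comes from the zero sublevel and carries little hyperfine information.
- Calibrate the RF pulse by nutation on a real line. A poor flip angle is expensive, since doubling the signal quarters the time. Acquire in random frequency order to suppress heating artefacts.
- Match the sequence to the coupling. Davies suits larger couplings, while Mims often wins below a few megahertz, provided you choose τ to avoid blind spots.
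- Start within a microsecond or so of the flash, integrate the whole echo, and check that the beam covers the sample inside the resonator.
- Compare 10 K with 15 K if polarisation decays appreciably during the RF pulse, then recheck the rate.

Run the strongest canonical positions first and simulate them before committing to the rest, as three may constrain the tensors well enough to narrow the last two sweeps. Save scans separately and track the echo. If it fades through the night, a fresh tube will gain you more than further averaging.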